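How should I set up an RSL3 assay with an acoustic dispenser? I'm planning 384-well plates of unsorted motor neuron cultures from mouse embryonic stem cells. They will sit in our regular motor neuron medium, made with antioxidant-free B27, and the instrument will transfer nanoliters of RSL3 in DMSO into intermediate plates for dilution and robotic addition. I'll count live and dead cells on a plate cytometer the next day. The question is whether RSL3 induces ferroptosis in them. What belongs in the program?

The most important addition is a complete medium exchange. Regular motor neuron medium usually contains β-mercaptoethanol (BME), which protects these cultures from RSL3 even with your B27. A program that only adds liquid leaves it in place, and susceptible cells can then look resistant. The effect hasn't been uniform across labs, so make your first plate a comparison.

1. Seed the plate from a single differentiation, and keep BME until dosing.
2. Fill two reservoirs with medium containing antioxidant-free B27, one with BME and one without. Use separate tips or flushed lines.
3. Build a twofold RSL3 series in each medium, with final concentrations from 2 µM to below 1 nM and equal DMSO throughout. Keep the bottom doses, because viability falls by about half at around 10 nM once BME is gone.
4. For each medium, assign vehicle wells, wells without cells, and wells receiving RSL3 plus 1 µM ferrostatin-1.
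5. Have the robot gently replace the old medium with these solutions. If it has to leave a residual volume, rinse first with the matching medium, handling both sides alike. Adding 25 µL of BME-free drug to 25 µL of old medium merely halves the BME.
6. Count after 24 hours, and express live cells relative to the corresponding vehicle wells.

Should removal itself cost you cells, show that alongside the two curves. Should both curves stay flat, check for antioxidant carryover and dispense the same RSL3 onto cells you know respond. Always quote potency with the medium, as the BME-free number may not represent the cells' ordinary sensitivity.

If both media give the same killing curve, keep your regular one. If BME weakens killing and ferrostatin-1 restores survival without it, make the BME-free exchange a permanent step in the program.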